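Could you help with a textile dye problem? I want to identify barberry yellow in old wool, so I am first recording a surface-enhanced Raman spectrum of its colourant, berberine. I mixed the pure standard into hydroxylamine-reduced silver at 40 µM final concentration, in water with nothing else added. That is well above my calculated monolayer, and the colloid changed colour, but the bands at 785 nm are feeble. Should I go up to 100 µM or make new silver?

Try less dye first. Berberine itself controls which aggregates form here. Its signal peaks sharply near 1 µM, is severalfold weaker at 10-100 µM and vanishes at 0.1 µM.

Add one volume of 20 µM standard to nineteen volumes of fresh colloid and measure immediately. Monolayer estimates are too uncertain to set the dose, and overdosed silver changes colour too. The optimum is only roughly known, so also try 0.5 and 5 µM, using the strongest extinction band near 700 nm as your guide. Recheck with wool extracts, whose other components may shift it.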